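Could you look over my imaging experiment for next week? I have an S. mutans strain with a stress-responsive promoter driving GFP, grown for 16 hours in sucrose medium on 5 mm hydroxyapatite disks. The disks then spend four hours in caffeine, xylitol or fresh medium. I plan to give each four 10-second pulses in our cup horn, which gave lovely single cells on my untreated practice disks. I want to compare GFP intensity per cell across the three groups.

The main change I would make is to let the hardest treated disks set your pulse number. Four hours of caffeine or xylitol can stiffen these biofilms, up to roughly twofold, and four pulses will probably leave large chunks. The likely cause is GbpC, a surface lectin induced by stress that appears to link cells to existing glucan, so little growth is needed. Your image analysis would reject the chunks. If they contain the strongest responders, you would underestimate induction.

1. Grow extra disks for all three groups and treat them exactly as planned.
2. Place each in 750 µl of buffered saline in the ice-cold cup horn. Run 4, 8, 12 or 16 cycles at full amplitude, with 10 seconds on and 10 seconds off.
3. Capture at least three transmitted-light fields per sample, without steering around clumps. Sum the area of everything larger than a pair and divide by total cell area. This aggregated fraction understates deep clumps, so look at the pictures too.
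4. Select the lowest cycle number that disperses the most resistant group, probably caffeine. Twelve is a reasonable first guess, but instruments differ.
5. Use that number on every disk, including the fresh-medium controls, and confirm that the aggregated fraction is comparably low throughout.
6. Compare controls at four cycles and at your chosen number. Neither colony counts nor GFP per cell should drop. If they do, improve the cooling or adjust the amplitude and repeat the pilot.
7. If you also want a cohesion readout, give a separate set of disks the mildest routine that disperses controls, and score what stays aggregated.

The loss of bright cells is a reasoned expectation that has not been measured directly. You can check it in your strain by seeing whether the apparent induction rises across the pilot series as the chunks break up.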